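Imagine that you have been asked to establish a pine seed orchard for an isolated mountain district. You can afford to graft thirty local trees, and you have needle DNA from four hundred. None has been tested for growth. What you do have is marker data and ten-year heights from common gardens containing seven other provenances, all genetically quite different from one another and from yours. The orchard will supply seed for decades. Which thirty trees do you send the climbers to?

Your orchard's gain depends on how well you rank those local trees. So adjust the heights for garden and block, keeping the provenance differences, and fit genomic BLUP: y = μ + u + e. The genetic values, u, have covariance proportional to a marker relationship matrix covering tested trees and candidates. Fix only the intercept, and graft from the highest predicted u.

Now, association mapping taught you to correct for structure, and there you must. Why hesitate here? Differences between provenances probably help reveal the effects of alleles segregating on your mountain. A fixed provenance factor removes that information, and usually costs several hundredths of predictive correlation. Fixed principal components are often harmless, but nothing shrinks their slopes. Extend those slopes to unfamiliar trees and you can occasionally lose several tenths.

Would random cross-validation warn you? No, because every provenance stays in training, and the models look alike. Findings differ between laboratories, so check for yourself. Hide each provenance in turn, correlate predictions with heights inside it, and examine both average and worst losses. Add structure terms only if they win consistently.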